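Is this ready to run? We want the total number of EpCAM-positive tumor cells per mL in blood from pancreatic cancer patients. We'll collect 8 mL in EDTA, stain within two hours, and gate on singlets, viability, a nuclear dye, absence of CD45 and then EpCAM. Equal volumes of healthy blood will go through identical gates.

False positives are the usual worry with rare cells, but your healthy blood will measure that background.

I'd look instead at the step where one marker removes cells unseen. A label regarded as exclusive can cover other populations simply because nobody surveyed them. The Ucp1-CreERT2 mouse, used to delete genes in brown fat, also acts in the brain's choroid plexus, which routine organ checks miss.

Your unsurveyed territory is the CD45-positive fraction. Some real tumor cells carry CD45, possibly from leukocyte vesicles, so your totals risk running low while the controls look perfect.

Before starting, pool CD3, CD14, CD16, CD19, CD20 and CD56 in a lineage channel. Give CD45 its own, and keep lineage-negative, EpCAM-positive cells on both sides of it. Pancreatic tumor cells can also carry CD16, so sort lineage-positive, EpCAM-positive events separately. Image them, ideally profile their copy number, and add only verified tumor cells to the total.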